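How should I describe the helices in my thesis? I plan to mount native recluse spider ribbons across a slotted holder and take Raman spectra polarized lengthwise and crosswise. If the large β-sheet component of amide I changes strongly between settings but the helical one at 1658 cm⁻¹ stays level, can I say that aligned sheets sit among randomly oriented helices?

You can claim aligned sheets, but random helices do not follow. In this silk, 1658 cm⁻¹ can stay level while other helix-associated bands clearly favor the fiber direction. Two aligned helix types may be canceling, or those other bands may borrow intensity from aligned structures such as sheets.

Fit 1266 and 1416 cm⁻¹ too, on several ribbons, and compute (I∥ − I⊥)/(I∥ + I⊥) from the heights. Write "no detectable helix alignment" only if both join 1658 cm⁻¹ near zero. If their polarization survives changes to neighboring peaks, describe helix orientation as unresolved.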